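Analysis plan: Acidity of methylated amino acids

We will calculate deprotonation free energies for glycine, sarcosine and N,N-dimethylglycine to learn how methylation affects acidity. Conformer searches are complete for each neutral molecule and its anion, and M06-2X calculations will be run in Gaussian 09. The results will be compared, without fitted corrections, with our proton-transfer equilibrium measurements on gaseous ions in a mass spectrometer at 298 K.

The standard gas-phase treatment applies. D-PCM with escaped-charge compensation is useful for unfitted aqueous pKa predictions, where electron density extends outside a continuum solvent cavity. Our measurements concern isolated ions, so the calculations involve no solvent and no cavity from which charge could escape.

We will therefore optimize each species in vacuum with a basis containing diffuse functions, confirm the minima by frequency calculations, and evaluate ΔG = G(anion) + G(H⁺) − G(neutral). The proton's free energy will be taken as −6.28 kcal/mol at 298 K and 1 atm.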